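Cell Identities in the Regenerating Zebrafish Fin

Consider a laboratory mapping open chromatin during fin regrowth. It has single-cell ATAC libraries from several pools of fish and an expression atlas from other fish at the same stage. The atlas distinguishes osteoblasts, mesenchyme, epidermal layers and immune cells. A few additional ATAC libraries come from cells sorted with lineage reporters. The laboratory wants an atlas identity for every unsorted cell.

The atlas names should enter only after the two assays have been aligned. Supply GLUE with gene counts, peak counts and peak–gene links from the zebrafish genome annotation, and train it unsupervised. Fit a 30-neighbor classifier on the resulting RNA coordinates and apply it to the ATAC coordinates.

Leaving good labels out of training can seem wasteful. However, a classification loss on the latent layer rewards only the separation of RNA cells, and nothing in that loss requires ATAC osteoblasts to land beside RNA osteoblasts. Most integration methods gain nothing from it, and GLUE typically becomes less accurate, including for populations found in both assays. Weakened alignment is a plausible but unproven cause.

This is an average tendency in human and mouse tissues, and scDML is a known exception, so the sorted fish cells provide a useful check. Train with and without the added loss, keeping seeds and neighbor classifier unchanged. Tune its weight on some pools, and calculate mean per-type recall for shared types on others. Retain it only if the improvement is larger than the differences among repeated runs.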